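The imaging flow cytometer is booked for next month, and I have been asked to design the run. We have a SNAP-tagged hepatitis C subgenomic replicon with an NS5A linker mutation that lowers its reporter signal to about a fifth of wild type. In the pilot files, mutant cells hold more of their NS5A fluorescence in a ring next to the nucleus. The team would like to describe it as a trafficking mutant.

Thousands of cell images will make that difference precise without telling me whether any weak replicon would show it. The essential additions are two equally weak mutants from a separate functional region, such as domain II, carrying the same tag.

On harvest day, I will divide each culture's luciferase by its four-hour reading and then by the wild-type ratio. The controls must match our mutant in both this value and NS5A abundance. All will run together with wild type, from similarly dense cultures, with a polymerase-dead sample setting the positive gate. I will keep position and spot count as separate per-cell measures and repeat the electroporations independently.

If only our mutant shifts inward, reduced replication is an insufficient explanation. If the controls shift too, the trafficking label is unproven.

Plasmids might give brighter cells, but they can produce clustering that replicons lack, and a normal result would not predict behavior during replication. Experience differs between labs, so I will verify the cytometer's answer by confocal imaging of the same replicons.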